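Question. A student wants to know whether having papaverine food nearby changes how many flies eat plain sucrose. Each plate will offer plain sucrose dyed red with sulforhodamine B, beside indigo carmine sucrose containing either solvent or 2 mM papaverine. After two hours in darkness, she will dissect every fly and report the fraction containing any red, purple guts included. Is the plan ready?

Model answer. The test compound shares its food with a marker, so it could change what is seen without changing what is eaten. Papaverine does make indigo carmine less visible over time. When blue guts enter a preference index or a count of feeders, this exaggerates avoidance and understates participation, which is why those measurements need papaverine in red.

To bias this result, however, fading must move flies into or out of the counted group. A purple gut that turns red still counts. A blue gut that turns colourless still lacks red, and remains in the denominator. The reported fraction is unchanged, so she can run the plan as written.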